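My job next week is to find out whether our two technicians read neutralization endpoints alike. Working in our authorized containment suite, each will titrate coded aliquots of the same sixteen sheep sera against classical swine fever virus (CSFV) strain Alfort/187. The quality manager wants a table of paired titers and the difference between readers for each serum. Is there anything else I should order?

Sheep sera and Alfort/187 make me pause. Antibodies to the Italian ovine pestivirus generally neutralize this genotype 1 strain less well than border disease virus, despite neutralizing genotype 2 CSFV strongly. To type an unknown infection, I would want genotype 2 and ideally the ovine virus from the outset, which would show kinship with CSFV without excluding CSFV itself.

But this table compares readers, and nobody will infer an infecting virus from it. One strain serves for repeatability. I'll keep Alfort/187, have both technicians read independently, and tabulate their differences in dilution steps.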